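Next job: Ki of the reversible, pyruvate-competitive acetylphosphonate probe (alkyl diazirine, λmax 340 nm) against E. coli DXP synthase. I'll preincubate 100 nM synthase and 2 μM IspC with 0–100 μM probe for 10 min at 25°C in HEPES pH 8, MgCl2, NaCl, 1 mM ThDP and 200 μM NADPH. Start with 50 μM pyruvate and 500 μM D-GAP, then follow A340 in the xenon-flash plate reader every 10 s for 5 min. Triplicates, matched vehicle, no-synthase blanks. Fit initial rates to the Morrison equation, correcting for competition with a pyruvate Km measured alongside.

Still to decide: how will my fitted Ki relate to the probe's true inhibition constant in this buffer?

The diazirine absorbs at the monitoring wavelength, so the reader could in principle see it or photolyse it. However, its extinction coefficient is only roughly 50–100 M⁻¹ cm⁻¹, against 6,220 for NADPH. Even 100 μM adds at most about 0.01 absorbance per centimetre, a constant offset that leaves slopes unchanged. Substantial photolysis typically takes minutes under a strong UV lamp. About thirty reads with microsecond, narrow-band flashes deliver far less light, so the probe stays intact and reversible.

The twentyfold excess of IspC should keep coupling fast, and NADPH exceeds the 50 μM pyruvate available. Rates come from the early linear portion, before pyruvate is appreciably depleted. The Morrison equation accounts for probe bound by the 100 nM synthase, and competition is removed using Ki = Ki(app)/(1 + 50 μM/Km), with Km measured under the same conditions.

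The corrected Ki should therefore match the probe's true reversible inhibition constant in this buffer, within experimental error.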